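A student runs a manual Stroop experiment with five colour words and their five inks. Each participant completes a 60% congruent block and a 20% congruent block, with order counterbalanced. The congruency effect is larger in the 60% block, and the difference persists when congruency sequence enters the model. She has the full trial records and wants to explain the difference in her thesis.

**Question 1. Why does this not yet demonstrate control?**

Words retrieve their most recent response, usually from further back than one trial. With k colours and congruent proportion p, the congruent-minus-incongruent gap in match probability is p − (1 − p)/(k − 1). Her gaps are 0.5 and zero, so retrieval alone predicts an interaction half as large as the matching benefit.

**Question 2. What should she compute?**

Before exclusions, she should link each word to its last occurrence within participant and block. She codes `match` as +0.5 when that response is needed again, and −0.5 otherwise. She drops first appearances and trials with current, previous-trial or last-occurrence errors. She then compares multilevel `cong * block_type` models with and without `match` on the same rows.

**Question 3. What may she conclude?**

If the interaction vanishes, retrieving the latest episode is sufficient, although control may operate in other designs. If some remains, she cannot separate control from contingency learning. The evidence is limited and varies by lab, so she should check the confidence interval and compare her shrinkage with the prediction.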